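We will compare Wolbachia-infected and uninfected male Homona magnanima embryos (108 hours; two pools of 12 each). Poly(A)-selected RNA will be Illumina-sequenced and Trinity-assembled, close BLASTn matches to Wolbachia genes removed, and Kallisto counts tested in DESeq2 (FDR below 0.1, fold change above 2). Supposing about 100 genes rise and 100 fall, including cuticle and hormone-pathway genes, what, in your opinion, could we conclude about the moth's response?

I start from what Kallisto counts, which is reads matching any assembled contig, whoever made the RNA. Could Wolbachia transcripts pass as moth genes? Some AT-rich bacterial RNA will survive poly(A) selection, but it must then escape the BLASTn filter too. If the moth did not respond at all, I would see a few bacterial-looking or unannotated contigs with essentially zero counts in uninfected pools. I would not see 100 falling genes, since DESeq2 normalisation resists a few extra contigs, or recognisable insect cuticle and hormone genes. Carryover therefore cannot explain this pattern.

What else moves those genes? Both groups change quickly in late embryos, so a modest delay could contribute, especially if this strain kills males. That would still be an effect of infection, but I could not call it direct targeting.

I would conclude that infected males have a real shift in their own gene expression at 108 hours, involving roughly 200 candidates and consistent with disturbed cuticle formation and endocrine activity. With two pools per group and an FDR of 0.1, I trust that overall picture more than any single gene, and it leaves open whether the changes cause or follow altered development.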